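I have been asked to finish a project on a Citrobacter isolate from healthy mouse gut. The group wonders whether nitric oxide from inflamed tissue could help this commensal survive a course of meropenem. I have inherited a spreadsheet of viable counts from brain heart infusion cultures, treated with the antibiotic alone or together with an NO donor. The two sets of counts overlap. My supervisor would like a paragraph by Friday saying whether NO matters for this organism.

A quick "NO does not protect" would treat a result from one broth as a property of the organism. Citrobacter is metabolically flexible. With its oxidases inhibited, it may draw enough from brain heart infusion to keep up its proton motive force, on which β-lactam killing seems to depend. Even a large NO dose could leave it energized.

So my first job is to repeat the existing dose with cells grown and treated in minimal salts plus 0.4% glucose. I will run the infusion in parallel, equally dense and equally aerated. Both cultures must be exponential, or there may be little killing to prevent.

Each medium needs six tubes: nothing, donor, meropenem, donor with meropenem, CCCP, and CCCP with meropenem. The uncoupler, at around 50 µM, tells me whether draining the membrane can protect at all. I will adjust it and the donor so neither is lethal, particularly since lethal NO may enhance drug killing.

For each tube, survival is final CFU divided by starting CFU. Protection is log10 of the ratio of survival with both agents to survival with meropenem alone. That requires good killing by meropenem in each medium.

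About 15 minutes into NO exposure, I will measure potential using 1 µM DiSC3(5), supplying amino acids in the buffer for infusion cells and glucose for the others. Fluorescence rises as the electrical component falls. Untreated and depolarized references for each medium will show how far it fell, which matters because modest drops may barely protect.

If glucose cells depolarize more and are better protected, I will report medium-dependent tolerance, naming both media. Protection by CCCP only sends me to dose, donor decay and detoxification. Death despite deep, lasting depolarization counts against the mechanism.

I am extrapolating from sparse imipenem evidence in E. coli and Salmonella. Growth arrest or differing NO exposure could also contribute, so I will log growth throughout.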